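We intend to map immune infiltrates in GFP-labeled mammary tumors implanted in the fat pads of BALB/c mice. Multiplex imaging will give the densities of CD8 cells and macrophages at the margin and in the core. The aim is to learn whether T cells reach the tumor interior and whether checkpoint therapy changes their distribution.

Most people would start by implanting cells and imaging whatever grows. That is our choice if take is reliable, but GFP can provoke rejection, leaving a selected minority of tumors.

Should take be poor, we will compare isotype with one intraperitoneal 200 µg dose of validated CD8-depleting antibody, given when 2.5–5 million cells are injected. A pancreatic line with a model antigen establishes uniformly this way and regains CD8 cells within about three weeks. Fat pad grafts may behave differently, so we will track take and count blood CD8 cells around day 3, then every week.

A crowded image will not be scored as normal immunity. In some models, blocking CD40L at implantation leaves antigen-specific cell numbers looking normal while eliminating the tumor-specific CD8 cells that carry CD103 and defeating radiation plus anti-CTLA4. It is unknown whether therapy also fails three weeks after anti-CD8. We will therefore treat size-matched undepleted mice too, and reserve tissue from both groups for tetramer and CD103 staining.

We will map depleted cohorts, analyzed separately, only if take improves and counts drop and then approach control values before treatment.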